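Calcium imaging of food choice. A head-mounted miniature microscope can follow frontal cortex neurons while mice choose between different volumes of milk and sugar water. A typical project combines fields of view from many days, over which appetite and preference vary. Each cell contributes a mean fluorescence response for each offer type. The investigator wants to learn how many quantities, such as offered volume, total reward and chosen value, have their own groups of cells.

Counting variables and identifying them are separate decisions. To identify them, cluster centred, unit-length, mirrored responses by spherical k-means, and also partition them by nearest signed candidate. Rank subsets within each size by adjusted mutual information, (I − E) / (H − E), where I is the partitions' mutual information, E its chance value and H their larger entropy.

The overall peak tends to undercount, since correlated quantities and changing preferences can merge clusters. Count by regression instead, admitting variables while each explains at least 5% more of the responses. The shortfall in imaging is uncertain, so estimate it by simulating known variables under your conditions.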